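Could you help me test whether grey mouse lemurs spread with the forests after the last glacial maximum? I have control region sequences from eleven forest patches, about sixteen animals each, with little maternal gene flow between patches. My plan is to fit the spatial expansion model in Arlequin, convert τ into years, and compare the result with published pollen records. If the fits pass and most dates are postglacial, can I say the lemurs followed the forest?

Sequence pairs accumulate differences with time since their common ancestor, so ancestry concentrated in two periods can produce two nonzero mismatch peaks. In structured grey mouse lemurs with that pattern, the model passes yet reproduces one. Since τ follows each patch's dominant peak, dates vary severalfold, and postglacial values could conceal an older peak.

Superimpose fitted and observed curves, patch by patch and pooled. If a recurring peak goes unfitted, report both, and simulate successive expansions before interpreting τ. A match establishes only plausibility. Then compare each peak's provisional age range with the pollen record separately.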